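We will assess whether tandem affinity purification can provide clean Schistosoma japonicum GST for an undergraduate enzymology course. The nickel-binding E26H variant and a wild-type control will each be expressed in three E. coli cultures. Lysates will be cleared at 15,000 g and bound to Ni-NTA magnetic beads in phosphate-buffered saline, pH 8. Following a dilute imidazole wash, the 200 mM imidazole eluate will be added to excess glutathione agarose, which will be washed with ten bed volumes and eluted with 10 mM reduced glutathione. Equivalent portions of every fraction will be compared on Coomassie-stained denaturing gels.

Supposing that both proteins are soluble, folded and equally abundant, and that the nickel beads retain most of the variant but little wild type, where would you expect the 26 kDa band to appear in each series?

For E26H, the 26 kDa band should be strong in the cleared lysate, the imidazole eluate and the final glutathione eluate, where it should be the dominant, nearly pure species. Little should appear in either set of flow-throughs and washes. For wild type, the band should be equally strong in the lysate but then appear mainly in the nickel flow-through, with some in the dilute imidazole wash. It should be faint or absent in both eluates.

The nickel step creates this difference. Wild-type GST binds glutathione perfectly well, but most of it never reaches that resin. Any trace that does come off the nickel beads will be recaptured and may give a faint final band. The variant passes through both steps because residue 26 lies outside the glutathione site.

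The nickel eluate does bring 200 mM imidazole onto the glutathione agarose. To cause losses, this would have to compete for the binding site or unfold the protein. Imidazole does not resemble glutathione, and GST stays folded at this concentration near pH 8. With the resin in excess, even a modest weakening of binding would have little effect on capture, and the ten-volume wash then removes the imidazole. The eluate can therefore be loaded directly, as planned.

All three cultures of each construct should show the same pattern, with the variant's final eluate providing clean GST for the course.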